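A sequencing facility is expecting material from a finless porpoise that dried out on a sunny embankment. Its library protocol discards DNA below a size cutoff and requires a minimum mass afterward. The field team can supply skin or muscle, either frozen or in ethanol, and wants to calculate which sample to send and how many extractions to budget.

Let one extraction yield mass M, with fraction f above the cutoff. Its usable mass is M × f, so a requirement R takes about R/(M × f) extractions.

These factors arise differently. M depends largely on how much DNA the tissue releases, which favors skin. The fraction f depends on accumulated breakage, which probably rises with exposure to sun and weather. Ranking samples by concentration ignores f, and when f approaches zero, even a large M is useless. A small M with a reasonable f should merely require more tissue.

For a mummified carcass, this points to deep back muscle, collected in surplus. Bag it and freeze it at −20 °C without ethanol, since storage in ethanol at room temperature tends to leave muscle DNA shorter. Keep some skin in ethanol for comparison.

The expected advantage comes from scant dolphin evidence that is inconsistent across labs. Test it by measuring M fluorometrically and f by automated electrophoresis in replicate extracts of each tissue. Neither measurement distinguishes porpoise from microbes, so finish with shallow sequencing.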